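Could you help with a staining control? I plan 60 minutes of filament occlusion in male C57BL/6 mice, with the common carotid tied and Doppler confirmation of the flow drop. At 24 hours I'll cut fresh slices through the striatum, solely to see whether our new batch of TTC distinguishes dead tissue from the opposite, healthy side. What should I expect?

A misplaced filament is the obvious concern, but your Doppler check covers that.

You are also shutting a vessel that serves more than your target. Blocking something shared can cause extra losses, which mislead whenever they are credited to the intended block. In many C57BL/6 mice, carotid closure can starve the posterior cerebral artery and roughly double the lesion. Reports differ between labs, so anyone measuring volumes should check posterior sections, and consider an open carotid, a temporary pterygopalatine tie and a 1.5 mm coating.

You, however, are asking only whether a dye works. Additional damage in the hippocampus or thalamus cannot change whether dead striatum stains differently from living striatum.

Tie the carotid as planned, withdraw the filament at 60 minutes, and stain the slices promptly after cutting. With a good batch, expect a pale infarct on the occluded side and deep red tissue opposite.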